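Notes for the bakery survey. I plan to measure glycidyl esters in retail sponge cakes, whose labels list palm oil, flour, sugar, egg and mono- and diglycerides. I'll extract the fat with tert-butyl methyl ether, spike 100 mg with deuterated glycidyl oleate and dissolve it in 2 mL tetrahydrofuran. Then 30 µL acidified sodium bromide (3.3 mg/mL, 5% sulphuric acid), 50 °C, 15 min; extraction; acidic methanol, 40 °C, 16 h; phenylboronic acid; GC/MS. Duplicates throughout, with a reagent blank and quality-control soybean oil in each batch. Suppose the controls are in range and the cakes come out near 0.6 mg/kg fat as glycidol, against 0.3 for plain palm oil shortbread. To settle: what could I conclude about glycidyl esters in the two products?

Let's start with what we actually detect. Acidified bromide opens glycidyl esters to bromopropanediol esters, and we count the resulting bromopropanediol as glycidol. That was designed for refined oils, which are mostly triglycerides with very little monoglyceride, so it assumes nothing else gives that product.

Our cakes contain added mono- and diglycerides, which the ether extracts with the fat. In acid and bromide, a small fraction of these, especially monoglycerides, can also become bromopropanediol esters. How much would matter? The 0.3 mg/kg gap is about 4 µmol/kg. If the fat holds roughly 1% monoglyceride, we have 30 mmol/kg, so converting just over 0.01% explains the whole difference. That is quite plausible.

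Our controls can't see this. The deuterated standard corrects for recovery, while the blank and soybean oil lack the emulsifier. However, emulsifiers can also carry real glycidyl esters, so the excess could be partly genuine.

We therefore can't conclude that the cakes contain twice as much. The shortbread's 0.3 is more credible, while 0.6 is an apparent value, probably inflated. We should remove monoglycerides by validated solid-phase cleanup before bromination, or measure intact esters by LC-MS, and test the artefact by spiking shortbread fat with glycidyl-free monoglyceride.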